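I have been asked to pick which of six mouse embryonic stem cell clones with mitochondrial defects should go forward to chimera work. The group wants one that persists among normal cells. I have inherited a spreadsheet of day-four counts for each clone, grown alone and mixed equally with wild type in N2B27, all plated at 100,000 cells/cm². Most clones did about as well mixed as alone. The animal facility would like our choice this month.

These counts come from a balance between a survival programme and the neighbours that shut it down. Defective cells depend on the integrated stress response and its effector ATF4. Wild-type cells seem to make them import more L-proline, which silences ATF4, and then they die. At 100,000 cells/cm², there may be too little proline left for that to happen. If I rank this spreadsheet, I could commit mice to a clone that was merely sheltered by a crowded dish.

What I need above all is a repeat with fewer cells. I will centre it on 20,000 total cells/cm², flanked by 10,000 and 40,000, with monocultures at the same totals. Every well gets an identical volume of fresh medium daily, containing roughly 0.2 mM proline. I won't try to save the dense format with an extra 0.5 mM, because that kills cells without any competitor present.

Little happens before day three, so I will count then and on day four. Expansion is cells recovered over cells plated, and each clone's elimination is 1 − (mixed expansion / solo expansion). I will judge clones where elimination peaks and monocultures still thrive, going sparser if the effect stays small.

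Do I trust the mechanism? For clones that lose, I want day-three ATF4 high alone and low in company. Withdrawing proline from day one to day three should recover ATF4 and survival without stopping differentiation, and 0.1 mM should reinstate the loss. Halofuginone should protect too, provided I use the full 20 nM.

Findings differ between labs, and the density pattern has little evidence behind it, so I will run the old density alongside. Measuring leftover proline there, then replacing it, will test my depletion explanation. Mutual protection among mutants remains possible. I wouldn't carry this reasoning over to mechanical competition or supercompetitors.

Only a clone that persists in sparse, healthy, well-fed cultures makes my shortlist.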